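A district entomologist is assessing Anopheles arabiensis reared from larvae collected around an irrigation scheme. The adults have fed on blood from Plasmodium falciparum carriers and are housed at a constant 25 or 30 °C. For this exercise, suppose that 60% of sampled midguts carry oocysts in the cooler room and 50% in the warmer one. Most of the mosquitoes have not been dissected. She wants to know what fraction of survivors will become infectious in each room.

Begin by measuring, in each room, the probability that a mosquito with oocysts ever acquires gland sporozoites.

Question 1. Why are the midgut percentages insufficient?

Answer. They record establishment, and heat can ruin an infection afterwards. In laboratory Anopheles gambiae, conversion to gland infection is close to certain at moderate temperatures, then tumbles above 28 °C to something like one in seven at 30 °C. Support for that value is limited, and her wild-derived arabiensis need their own estimate.

Question 2. How should she obtain it?

Answer. She should examine glands from 10–60 mosquitoes per room daily, favouring larger samples in the heat, until prevalence plateaus. Conversion is C = plateau prevalence ÷ oocyst prevalence. If the warm plateau were 10%, C would be 0.10 ÷ 0.50 = 0.20, and midguts would overstate infectiousness fivefold.

Question 3. Could slow development explain such a low value?

Answer. It could only if prevalence were still rising. In p(t) = O × C × F(t), O is oocyst prevalence and F(t) is the fraction of successful infections completed by day t. Speed determines when F reaches one, while O × C fixes the final level.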